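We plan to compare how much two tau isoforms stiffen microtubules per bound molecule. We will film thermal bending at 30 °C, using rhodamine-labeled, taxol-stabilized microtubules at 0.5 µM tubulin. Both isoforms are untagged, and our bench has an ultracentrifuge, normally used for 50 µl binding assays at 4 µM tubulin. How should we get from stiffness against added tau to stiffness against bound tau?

Notice that your routine binding assay contains eight times as much polymer as your functional one. Joining them through a fitted Kd and Bmax would assume that these numbers survive dilution. They are apparent constants, however, and a curve can describe its own data well while predicting poorly elsewhere.

There is limited evidence of this with actin, where a binding fragment can reach only about half its predicted occupancy on dilute filaments although a related fragment follows the prediction. Nobody knows why, so for microtubules it is only a suspicion, with no assured size or direction. If one isoform did bind less than calculated, you would divide its stiffening among too many molecules and wrongly call it the poorer stiffener.

Measure the occupancy of each isoform under the filming conditions. Cosediment at 0.5 µM tubulin with the same labeling, taxol and buffer, at 30 °C. Scale up to 400 µl, which holds as much tubulin as your usual tube, and check how much of it pellets. Include every tau concentration that you will film, and plot stiffness against tau bound per pelleted dimer. Allow for depletion of free tau in any binding fit, but don't treat that calculation as a replacement for these spins. Finally, overlay the curves predicted from 4 µM. Agreement would justify extrapolating over that range, but only for the isoform that agrees.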